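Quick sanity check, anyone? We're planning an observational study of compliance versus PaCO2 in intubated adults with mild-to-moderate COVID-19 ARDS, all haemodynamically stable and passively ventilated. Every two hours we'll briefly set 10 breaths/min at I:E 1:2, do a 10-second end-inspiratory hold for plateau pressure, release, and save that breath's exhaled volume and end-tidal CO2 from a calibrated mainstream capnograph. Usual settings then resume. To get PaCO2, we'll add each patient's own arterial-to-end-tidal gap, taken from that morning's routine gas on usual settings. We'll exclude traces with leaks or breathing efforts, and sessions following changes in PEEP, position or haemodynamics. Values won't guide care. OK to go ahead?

The end-tidal value you plan to save comes from a breath held in the lungs for ten seconds, whereas the morning gap comes from ordinary breaths. During the hold, blood keeps delivering CO2 to the alveoli, moving their concentration towards the mixed venous level, and gas has longer to mix between airways and unevenly ventilated regions. The exhalation that follows will therefore usually have a higher end-tidal CO2 and a smaller gap to arterial blood, possibly even a reversed one. Switching to 10 breaths per minute alters the relationship further.

Adding the usual gap to that reading corrects for a difference that the manoeuvre has already partly removed, so it will tend to overestimate PaCO2. The error is unlikely to be a harmless constant. It depends on lung volume, perfusion and unevenness of ventilation, which also vary with compliance in ARDS. You could therefore create or conceal the very association you are studying, with every trace looking technically perfect.

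Calibration cannot help, because the capnograph would be accurately measuring gas from the wrong kind of breath. Your exclusions deal with leaks, effort and the main clinical causes of a changing gap, but the hold occurs in every retained session. Using each patient's own gap handles differences between patients only under the conditions in which it was measured. Some drift through the day remains a risk even in stable patients, so the result will still be an estimate of PaCO2. Keeping the values out of clinical decisions prevents mistreatment based on them, but leaves the bias intact.

Change the order of recording before you start. At each session, average end-tidal CO2 over several steady breaths on the usual settings, before touching the ventilator, and add the morning gap to that value. The gap should come from the same kind of recording at the time of the blood draw, on those same settings. Then change the rate and perform the hold, using that breath for compliance only.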